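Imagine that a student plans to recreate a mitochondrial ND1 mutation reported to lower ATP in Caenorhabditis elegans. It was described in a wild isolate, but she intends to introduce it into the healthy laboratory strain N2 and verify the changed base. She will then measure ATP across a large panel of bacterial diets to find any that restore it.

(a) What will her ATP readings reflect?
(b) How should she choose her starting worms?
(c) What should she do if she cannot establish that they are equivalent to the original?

(a) An ATP reading arises from respiratory complexes built from many gene products, so it reflects the mutation together with the rest of the worm's genotype. That includes all the other variants in its mtDNA. Checking one base establishes that the edit worked, but leaves open whether the published defect came with it. In Drosophila, CoI T300I is lethal at 29 °C when CoIII residue 109 is leucine, whereas mutants with proline have normal survival and ATP. Without the mutation, neither residue causes detectable harm. Whether the worm allele relies on a second site cannot be inferred from that example, but N2's good health offers no assurance. If her mutant had normal ATP, the whole diet panel would have no deficit to correct.

(b) Before editing, she should obtain the original mutant's mtDNA sequence, sequence her own N2 culture, and compare every coding gene. Looking only at ND1 would overlook a partner elsewhere. If the two differ apart from the mutation, her first choice is the original maternal line, followed by the most similar one she can find. To combine that mtDNA with N2 chromosomes, she should mate its hermaphrodites to N2 males and repeat with the hermaphrodite cross-progeny. Males from the wild isolate would not transmit it. After editing, she should confirm the mutation and the mitochondrial background, and check whether each line has a mixture of mtDNA types.

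(c) She should treat the phenotype as something still to be demonstrated. That means a small ATP assay under the published conditions, using her new mutant and unedited controls with the same nuclear background, plus the original mutant if she can get it. If the deficit is absent, she should return to the choice of donor. If it is clearly present, she should proceed with the diet panel.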